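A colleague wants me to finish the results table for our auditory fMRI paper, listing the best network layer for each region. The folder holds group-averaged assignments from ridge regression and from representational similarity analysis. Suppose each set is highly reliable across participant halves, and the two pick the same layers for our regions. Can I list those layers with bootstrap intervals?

My worry would be a layer supported by just one metric. In auditory fMRI, these two metrics can each replicate well while agreeing only weakly, and a bootstrap would miss it. Here, however, both have been run, both are reliable, and they choose the same layers. Our assignments already survive the change of metric, so the remaining job is to show sampling uncertainty, which the bootstrap does. I'll resample participants, list the layers with their intervals, note that both metrics selected them, and send the table back.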